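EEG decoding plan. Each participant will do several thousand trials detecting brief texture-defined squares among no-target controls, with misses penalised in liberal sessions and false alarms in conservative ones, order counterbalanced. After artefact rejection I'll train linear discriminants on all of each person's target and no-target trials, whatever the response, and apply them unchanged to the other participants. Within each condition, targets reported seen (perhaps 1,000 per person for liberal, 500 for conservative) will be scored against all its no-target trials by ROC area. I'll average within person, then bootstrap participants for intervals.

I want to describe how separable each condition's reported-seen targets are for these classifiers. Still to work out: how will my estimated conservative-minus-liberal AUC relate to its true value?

ROC area estimates the probability that a randomly chosen seen target scores above a randomly chosen no-target trial. Unequal trial counts might seem a source of bias, but this average over pairs has the same expectation with 500 targets as with 1,000. The smaller set is only noisier, with a rough per-person standard error of 0.01–0.02. Testing on other participants also prevents optimism from overfitting.

Selection by report is another possible concern, since conservative observers probably admit only stronger-evidence targets, raising their AUC. That would undermine a claim about altered sensory processing. Here, however, the stated quantity is the separability of the reported-seen targets, so selection is part of the true value.

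Finally, sharing classifiers makes participants' scores somewhat dependent. This could matter when generalising to newly trained classifiers, but should matter little for a paired contrast describing these fixed ones.

The estimated conservative-minus-liberal AUC should therefore be approximately unbiased, falling above or below its true value through sampling error alone. The difference will probably be positive, and bootstrapping participants with their two conditions kept together should give a reasonable interval. There is no need to equalise trial counts.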